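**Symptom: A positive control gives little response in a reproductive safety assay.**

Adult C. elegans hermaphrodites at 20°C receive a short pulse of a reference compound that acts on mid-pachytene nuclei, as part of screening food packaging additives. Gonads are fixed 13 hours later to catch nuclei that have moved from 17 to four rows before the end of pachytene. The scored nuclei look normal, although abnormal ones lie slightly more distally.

**Likely cause:** The affected nuclei have not arrived yet. Allowing an hour per row ignores their slowing to about 0.79 rows per hour in mid-pachytene and 0.57 across the final 12 rows.

**Remedy:** Divide each stretch by its own rate and add the times. Here, 5 ÷ 0.79 + 8 ÷ 0.57 gives about 20 hours.

**Verification:** These rates come from few animals, and chemicals can alter progression or ovulation. Photoconvert a narrow Dendra2-H2B band in each region of treated worms, reimage about 10 hours later, and divide displacement by elapsed time.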